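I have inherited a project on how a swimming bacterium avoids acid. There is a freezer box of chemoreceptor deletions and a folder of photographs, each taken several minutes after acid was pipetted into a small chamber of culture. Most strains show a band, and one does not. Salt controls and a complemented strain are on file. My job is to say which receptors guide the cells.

First I need to know what pH those cells were sitting in. I will calculate stock concentration × added volume / total volume, then titrate fresh and spent medium to that dose. If the whole chamber turned acidic, the bandless strain might sense gradients perfectly well and merely behave differently in acidified medium. The controls on file would look the same either way.

So I need a gradient at unchanged bulk pH. I will feed 25–100 mM HCl from a microinjection needle into 270 µl, at about 0.4 picoliters per minute, without pushing cells. I will record at 30 frames per second, from five seconds before insertion until 30 seconds after. Wild type should clear in roughly ten seconds, while a motile, nonchemotactic strain stays put.

I will count swimming tracks in 0.2-second projections as a percentage of the pre-insertion mean, with at least three movies per strain. I also need combined deletions, since normal escape could hide redundancy. For now, I can only call that receptor necessary for banding after bulk acid addition.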